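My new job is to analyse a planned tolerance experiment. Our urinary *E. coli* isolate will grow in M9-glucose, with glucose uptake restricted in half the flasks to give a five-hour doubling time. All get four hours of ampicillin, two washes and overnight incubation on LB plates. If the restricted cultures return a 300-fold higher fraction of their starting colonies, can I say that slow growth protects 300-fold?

What would I actually be observing? Each cell has to outlast the treatment and then multiply somewhere quite different. A measurement with a second condition built in loses everything that satisfies only the first. Wall-cutting enzymes get overlooked this way on activity gels: a band appears only if wall material is lost, and a tightly linked wall probably stays put despite some cuts.

My equivalent of cutting without a band is surviving without a colony. In this system, fast cultures can give about fifty times fewer colonies than they have survivors, while slowed cultures plate almost fully. Probably wall-damaged cells can't bear the agar or the sudden nutrients. So the error wouldn't cancel, and my 300-fold might really be severalfold. I can't just divide by fifty, since that figure is rough and rests on one strain.

From plates alone, I could report only colony-forming recovery on LB. To claim protection, I need most probable numbers in each flask's own medium, minus ampicillin. I'll request at least three tenfold series before and after treatment, allow about six days for the slow wells, and compare with plates in each condition. If the discrepancies differ, I'll calculate protection from the liquid counts.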